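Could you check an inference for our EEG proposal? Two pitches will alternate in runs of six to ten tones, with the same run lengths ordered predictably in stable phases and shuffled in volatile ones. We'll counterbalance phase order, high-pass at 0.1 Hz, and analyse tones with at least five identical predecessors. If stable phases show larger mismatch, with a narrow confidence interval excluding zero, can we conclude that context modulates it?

Whenever a subtle contrast is computed from screened data, I ask what the screen throws away, since lost observations mean noisier averages. In randomly drawn oddball sequences, demanding five repeats instead of two can discard half the deviants or more and obscure a phase difference.

Your shortest run is six tones, so every pitch change already qualifies. Relaxing the requirement wouldn't recover a single deviant. Because the phases also share their run lengths, the amount of preceding repetition can't account for the difference. The result that you describe would support modulation by context, and you can keep your five-tone rule as written.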